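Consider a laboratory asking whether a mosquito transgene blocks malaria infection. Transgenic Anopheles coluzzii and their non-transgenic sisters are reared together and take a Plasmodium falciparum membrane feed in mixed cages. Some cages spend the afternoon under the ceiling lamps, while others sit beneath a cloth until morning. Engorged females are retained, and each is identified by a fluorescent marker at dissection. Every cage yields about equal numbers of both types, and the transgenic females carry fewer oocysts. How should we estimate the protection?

Notice that the two genotypes share every cage and are told apart only at dissection. That detail settles whether we should worry about the cloth.

Keeping this species dark around an infectious meal, through to the next morning, tends to increase oocyst prevalence and intensity. This distorts a comparison when one group gets more darkness than the other, and neither a common feeding hour nor equally full abdomens will reliably rescue it. Had we covered only the non-transgenic females, we might have mistaken their heavier infections for protection in their sisters.

Here, each transgenic female has controls living under the very same light, and the genotypes are balanced across cages. Covered cages may be more infected overall, but that does not favour either genotype.

We therefore proceed normally. Fit a binomial model to infection status and a negative binomial model to counts, with genotype fixed and feed and cage random. Calculate protection as 100 × (1 − transgenic/control) for both outcomes, and report the control infection levels beside it.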